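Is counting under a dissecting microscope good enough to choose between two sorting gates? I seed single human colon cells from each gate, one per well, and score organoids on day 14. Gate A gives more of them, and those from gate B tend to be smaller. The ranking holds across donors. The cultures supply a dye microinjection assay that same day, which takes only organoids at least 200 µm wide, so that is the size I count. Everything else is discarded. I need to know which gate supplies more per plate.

Keep your counts and use gate A. For each donor, divide the wells with an organoid of at least 200 µm by the wells seeded, and compare the gates within donors. To plan a session, divide the number of organoids you need by that proportion and seed some extra to cover variation.

Smaller organoids in one group would be a warning if you were using visible growth to estimate progenitor frequency. Tiny clones can contain colony-forming cells yet go unscored, making that group seem poorer in progenitors than it is. You would then need to replate all the wells, including the seemingly vacant ones, and separate frequency from output per clone.

Your injections, however, require 200 µm on day 14, and you count exactly that. A clone too small to see cannot be injected, so nothing you need is being missed, and a secondary assay could not change your choice. Just describe the result as the yield of injectable organoids, since it does not tell you which gate holds more progenitors.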